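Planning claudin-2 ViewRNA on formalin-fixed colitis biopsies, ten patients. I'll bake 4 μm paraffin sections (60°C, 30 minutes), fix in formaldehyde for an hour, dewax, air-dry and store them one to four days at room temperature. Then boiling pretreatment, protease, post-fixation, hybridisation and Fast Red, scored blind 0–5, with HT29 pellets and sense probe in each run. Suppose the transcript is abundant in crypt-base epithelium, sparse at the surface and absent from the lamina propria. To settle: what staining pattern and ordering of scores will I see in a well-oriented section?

Your transcript starts out crosslinked in the tissue, and its first chance to disappear is during slide preparation. Baking leaves it protected by wax, and formaldehyde applied before dewaxing has limited access, so it should add little masking. After dewaxing, the RNA is exposed to air and moisture, but degradation needs water, and one to four days on a dry, fixed section is short. The branched-DNA probes also tolerate fragmentation. To erase your gradient, losses would have to be nearly complete or strongly selective for crypt bases, and neither is likely.

Boiling and protease then uncover the RNA, and post-fixation helps retain it. Too little digestion leaves it hidden, while too much lets it wash away. Your HT29 pellets won't share each biopsy's fixation history, so intensity may vary between patients, but neighbouring compartments should be affected similarly. A housekeeping probe would explain any wholly blank biopsy.

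Finally, alkaline phosphatase turns bound probe into a local Fast Red deposit. Endogenous intestinal phosphatase could add false surface colour, but colonic activity is relatively low, boiling should inactivate it, and your sense slide would reveal any remainder. The deposit dissolves in alcohol, so keep the mounting aqueous.

You should see dense red dots, possibly merging into clusters, in the crypt-base epithelium, thinning up the crypt to occasional dots at the surface. The lamina propria should look like the sense control, and the HT29 pellets should be positive. Scores should run crypt base highest, surface low, and lamina propria at or near zero.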